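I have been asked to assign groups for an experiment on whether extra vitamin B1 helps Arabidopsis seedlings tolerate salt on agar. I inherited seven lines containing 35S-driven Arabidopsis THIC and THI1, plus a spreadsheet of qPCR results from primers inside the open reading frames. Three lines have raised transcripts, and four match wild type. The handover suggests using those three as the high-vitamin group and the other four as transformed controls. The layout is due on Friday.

My comparison only works if the controls really have normal vitamin levels, and this spreadsheet cannot tell me that. Those primers see both the resident and the added copies. With both transgenes present, the resident copies apparently quieten, even THI1, which lacks THIC's riboswitch. A supposed control could hold upwards of ten times the usual free thiamin, hiding any real benefit under salt. The mechanism is not firmly established, but I can measure what I need regardless.

I will grow all seven with wild type and take paired RNA and metabolite samples from each plate at the same time of day. For each transgene, I need primers in a transcribed segment found only in the construct, a blank wild-type result, and a weak confirmed expressor as calibrator.

I also need separate LC–MS/MS values for thiamin, its monophosphate and its pyrophosphate. Free thiamin normally makes up only a few percent of B1, so I will list it apart from the total.

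Friday's layout will be provisional. Measured vitamers will define the enriched group, and transformed controls must show both absent transgene RNA and wild-type metabolites.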